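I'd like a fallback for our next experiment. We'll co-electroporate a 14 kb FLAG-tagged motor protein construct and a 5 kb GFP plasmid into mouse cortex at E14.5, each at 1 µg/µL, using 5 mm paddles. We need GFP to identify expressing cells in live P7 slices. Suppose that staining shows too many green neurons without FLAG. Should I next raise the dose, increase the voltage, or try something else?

Both adjustments leave you delivering a bulky molecule alongside a much more mobile one. Where a field drags DNA through obstacles, size affects the distance covered, and loading more of the slow species doesn't make it faster. The progenitor zone probably imposes this kind of separation.

If so, your unpaired green cells will have a characteristic location. GFP would reach older cells farther from the ventricle, which settle beneath the later-born neurons receiving both plasmids. Treating this as a simple shortage could cost several litters without fixing it.

First measure distances from the pia for double-positive and GFP-only somata within each brain. Larger plasmids are biased toward superficial neurons, so expect the GFP-only group to lie deeper. Early loss of the large plasmid by dilution would put that group on top.

Then rebuild the reporter at about 14 kb, so that its mobility matches the construct's. Compare uncut samples on a gel and remake any largely relaxed preparation, although the evidence for supercoiling is weaker than for length. Mix at equal molarity, within about 4 µg/µL total, and repeat the FLAG stain. The deep green-only fringe should recede.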